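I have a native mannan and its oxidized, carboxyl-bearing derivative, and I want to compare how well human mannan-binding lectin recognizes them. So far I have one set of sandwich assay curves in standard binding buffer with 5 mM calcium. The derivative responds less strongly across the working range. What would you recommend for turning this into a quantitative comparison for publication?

Carboxylated mannan's signal can rise with extra calcium while native mannan's stays unchanged. Your 5 mM buffer may therefore inflate their difference, although calcium already far outnumbers carboxylates. Concentrations of 30 mM and higher can remove part of that difference.

Collect both curves at 5, 30 and 100 mM, with calcium constant from capture through detection. At a shared unsaturated signal, after blank subtraction, calculate R as derivative concentration over native concentration. Publish the series, and make your main comparison where R first levels off, adding concentrations if required.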